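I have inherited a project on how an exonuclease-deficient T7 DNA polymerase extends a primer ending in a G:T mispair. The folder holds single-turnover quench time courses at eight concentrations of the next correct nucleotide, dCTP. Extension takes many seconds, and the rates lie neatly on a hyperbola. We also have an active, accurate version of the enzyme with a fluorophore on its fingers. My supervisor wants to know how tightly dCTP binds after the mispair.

First I need a measurement of binding that does not depend on making product. Slow chemistry tempts me to call the rate midpoint, K½, the net Kd, but it can be roughly four to thirteen times higher. A second, weakly bound nucleotide may speed incorporation after the active site has filled, without spoiling the hyperbola.

I will block chemistry with a dideoxy primer, keep DNA in excess over labelled enzyme, and titrate dCTP from far below K½. After correcting for dilution and inner-filter absorption, I can fit the net Kd.

Next comes stopped-flow, from tens of micromolar to several millimolar at constant free magnesium. With [N] as the dCTP concentration, I fit kobs = kclose[N]/(Kground + [N]) + kopen. Kground describes binding before the fingers close. I will measure release by trapping free dCTP with excess unlabelled enzyme on extendable DNA. That rate should match kopen, and Kground/(1 + kclose/kopen) should match my titration.

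Could the missing 3′-OH mislead me? It could, so I must repeat the stopped-flow series with the normal primer, follow it to completion, and collect quench data under identical conditions.

Then I will fit all raw data globally by numerical integration, sharing constants between primers only where the data allow. I start with the simplest scheme. Extra equilibrated conformations cannot by themselves separate K½ from the net Kd, so a persistent gap calls for testing a nucleotide-activated branch. Every parameter gets a confidence contour. If I keep the branch, I will calculate its share of the flux at each concentration, since it may matter mainly above cellular levels.

My report will list ground-state Kd, net Kd and K½ separately, each with its primer. The second site is only a fitting inference from one polymerase and one mismatch, so my own comparison must decide. If the fluorescence proves unusable, I will report a Km and leave affinity open.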